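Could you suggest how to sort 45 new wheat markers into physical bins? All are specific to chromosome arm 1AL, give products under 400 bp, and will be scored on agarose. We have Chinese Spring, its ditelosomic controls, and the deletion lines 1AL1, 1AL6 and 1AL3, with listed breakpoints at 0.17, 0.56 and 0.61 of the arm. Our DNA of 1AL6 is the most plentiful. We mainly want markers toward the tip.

Whichever lines you choose, you will be relying on a catalogue description to tell you what a genome contains. Old stocks accumulate losses and rearrangements that nobody selected them for, and these get read as experimental results. The liver cancer line HepG2, for example, makes almost no RNA for the widespread enzyme NSD1, so a knockdown that changes nothing can be mistaken for redundancy.

Your breakpoints describe a shortened chromosome under the microscope, but PCR finds its template anywhere in the genome. Any supposedly deleted sequence that survives will look proximal, and you would discard the very markers you want.

This happens with 1AL6. It retains some markers from beyond 0.61, possibly through a translocation, so a band in it doesn't prove a proximal position. Prepare more DNA of 1AL1 and 1AL3, and bin with those. Presence in both means centromere to 0.17, presence in 1AL3 alone means 0.17–0.61, and absence from both means 0.61–1.00. Include several known distal markers, and before accepting either boundary, check that everything missing from 1AL3 is also missing from 1AL1.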